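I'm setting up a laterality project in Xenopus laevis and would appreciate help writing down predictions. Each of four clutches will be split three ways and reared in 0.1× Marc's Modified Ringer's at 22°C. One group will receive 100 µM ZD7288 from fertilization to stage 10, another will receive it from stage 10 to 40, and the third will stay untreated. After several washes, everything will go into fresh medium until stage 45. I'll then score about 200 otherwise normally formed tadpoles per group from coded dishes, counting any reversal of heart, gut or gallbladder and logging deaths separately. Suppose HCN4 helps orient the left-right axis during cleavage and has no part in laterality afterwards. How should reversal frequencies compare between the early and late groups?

Let's put the drug's timing beside the embryo's. At 22°C, first cleavage comes at roughly 1.5 hours and stage 10 at roughly 9 to 10 hours, while stage 40 takes about three days. ZD7288 blocks from inside the cell, typically developing its effect over minutes to tens of minutes. A large, jelly-coated egg may be slower, but entry would have to take several hours to miss cleavage altogether. With 100 µM outside and block usually seen at a few to tens of micromolar, we should get useful inhibition.

Could the bath run out? Fifty embryos of roughly 1 µL each in 10 mL occupy 0.5% of its volume, so even tenfold accumulation removes only about 5% of the drug.

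Next, ZD7288 washes out poorly, so our early group may stay partly blocked beyond stage 10. That would matter if HCN4 had a later role in laterality, but we have supposed it has none, and late treatment cannot reach back into cleavage. The late group does get about six times longer exposure, which could slow the heart or cause oedema. To mislead us, though, that would have to produce true reversals in otherwise normal tadpoles, which is much less likely than the deaths or malformations we already separate out.

So we predict clearly more reversals in the early group, with the late group close to untreated controls. Background should be roughly 1 to 3%, or two to six tadpoles per 200. The hypothesis doesn't fix the size of the early increase, and incomplete block will probably leave many tadpoles normal.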